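Ten micrometers is about as thick as you should slice fixed liver if you want the enzyme MboI to cut its DNA for chromosome mapping. Thicker slices digest poorly, although a smaller enzyme manages, possibly because MboI struggles through the crosslinked mesh. Perfectly good sites can go unused because of what surrounds them.

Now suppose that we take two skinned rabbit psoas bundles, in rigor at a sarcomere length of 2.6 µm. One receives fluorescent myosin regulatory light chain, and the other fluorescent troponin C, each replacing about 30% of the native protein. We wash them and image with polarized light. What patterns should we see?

Again we're asking proteins to thread through a mesh, and the most sheltered sites should be served last. Our subunits stand in for the enzyme, and the region where filaments overlap for the depths of the slice. Assume even labeling, and you might conclude that this region has lost protein.

You could object that strained, attached heads should give up their light chains more easily. The analogy can't settle that, but access appears to win. Expect extra label outside overlap: light chain in the P-zone, near the thick filament's middle, and troponin C in the I-band. The mechanism is inferred, and some labs see otherwise, so test it. Measure your blur, and ask whether separate zonal densities fit better than one. Then, for conformation, record all four polarization combinations and calculate orientation with total brightness divided out.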